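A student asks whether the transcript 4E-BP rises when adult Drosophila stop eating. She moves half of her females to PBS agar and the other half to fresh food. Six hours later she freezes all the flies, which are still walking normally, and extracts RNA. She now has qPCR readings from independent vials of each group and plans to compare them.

**Question 1. When does PBS agar give a misleading picture of starvation?**

It misleads when time to death is read as the time reserves can last, because flies can die on it sooner than their stores require. Early death can also hide late lipid changes. Such work calls for 2% agar containing the holidic diet's salts, trace metals and buffer, on which survival can reach about ten days at 29°C, although the evidence is limited.

**Question 2. Which detail decides whether that matters here?**

The flies were frozen alive after six hours. That is an acute response, sampled long before shortened survival could remove animals or cut off the observations. PBS agar is suitable, and she has no reason to repeat the experiment on another medium.

**Question 3. How should she analyse the readings?**

For each vial, she subtracts the Ct of a stable reference gene from that of 4E-BP to get ΔCt. Mean fasted ΔCt minus mean fed ΔCt gives ΔΔCt. With amplification efficiencies near 100%, the fold change is 2^(−ΔΔCt). She tests the ΔCt values, treating vials as replicates.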